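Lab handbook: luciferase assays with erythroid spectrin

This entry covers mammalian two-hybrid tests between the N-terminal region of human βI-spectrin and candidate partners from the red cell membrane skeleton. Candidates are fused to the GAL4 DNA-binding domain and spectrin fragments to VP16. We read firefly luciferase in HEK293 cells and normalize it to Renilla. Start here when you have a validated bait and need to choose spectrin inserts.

1. Mark the helices within both calponin-homology domains, CH1 and CH2. A domain diagram alone hides the first CH2 helix, which can suppress binding.
2. Make an insert that begins just after that helix and ends after the first spectrin repeat. This is the step that matters most. Removing only CH1 leaves the inhibitor attached, so a panel of whole domains can miss a real partner whichever reporter you use.
3. Make the same insert with the helix restored. The pair isolates its effect and covers partners that require intact CH2.
4. Include the complete N-terminal region if the candidate might bind CH1, since both shorter inserts would miss that site.
5. Compare normalized signals with empty-bait controls, and blot the fusions. Poor expression also produces dim wells.
6. Challenge any gain with bait point mutants and an equivalently shortened paralogue, because an opened fold may stick nonspecifically.
7. Judge the effect from your own matched pair, as its size in yeast may not carry over. Establish relevance to red cells separately.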